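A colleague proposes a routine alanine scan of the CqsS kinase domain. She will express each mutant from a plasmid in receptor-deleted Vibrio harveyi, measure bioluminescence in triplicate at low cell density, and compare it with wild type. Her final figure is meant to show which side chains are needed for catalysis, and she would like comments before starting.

A figure based on light alone could show important side chains as dispensable. Dead kinases will glow, but severely weakened ones can repress as fully as wild type, as H324A and S374A do from plasmids. Their impairment is known from consistent gel bands rather than kinetics. More luminescence replicates won't expose it.

She should purify the mutants that repress normally, incubate them with [γ-32P]ATP, and compare autophosphorylation with equally loaded wild type, labeling the faint ones "impaired in vitro." The scan should proceed with that assay added before any residue is declared unnecessary.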